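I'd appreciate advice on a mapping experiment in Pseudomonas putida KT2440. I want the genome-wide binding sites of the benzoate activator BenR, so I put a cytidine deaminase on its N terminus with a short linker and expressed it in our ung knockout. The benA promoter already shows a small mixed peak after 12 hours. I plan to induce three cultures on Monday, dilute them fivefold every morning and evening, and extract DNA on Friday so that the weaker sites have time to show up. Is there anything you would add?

Move your provisional harvest to Tuesday, 24 hours after induction, and expect Friday's signal to be lower. Edits stay in a lineage, but that lineage can shrink as a share of the flask. Selection against edited cells is the likely, though unproven, reason that editing falls even with mild dilution like yours. Tuesday to Friday adds about 14 generations. With no new editing, the odds of carrying an edit change by 2^(−sg), so an assumed growth deficit of s = 0.1 over g = 14 generations would turn 40% into about 20%.

Start induction at an OD600 of about 1.0, keep inducer in every transfer, and freeze cells each time. Read benA and any other known targets, including weak ones, by Sanger sequencing, tracking each promoter's most edited position. Let the observed maximum decide which pellets go forward.

Sequence all three replicates to roughly 100-fold depth. Take their shared variants, minus those in the parent, empty vector and deaminase alone. Then scan 100 bases either side of promoter edits for a motif and check new sites by gel shift.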